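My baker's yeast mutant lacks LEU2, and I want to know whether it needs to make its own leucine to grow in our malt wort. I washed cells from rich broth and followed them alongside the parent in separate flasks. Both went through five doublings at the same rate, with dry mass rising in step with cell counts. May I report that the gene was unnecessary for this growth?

Yes. Reserves from broth can disguise a requirement when the missing product is a reusable trace cofactor, because a small pool may last several divisions. Leucine, however, is consumed in bulk to build protein. Your cells increased their mass about thirtyfold, far beyond what stored leucine could support, so you need no depletion preculture. Calculate log2(final count/initial count) for each replicate, compare the strains as usual, and report that LEU2 was dispensable in this wort over the five doublings measured.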